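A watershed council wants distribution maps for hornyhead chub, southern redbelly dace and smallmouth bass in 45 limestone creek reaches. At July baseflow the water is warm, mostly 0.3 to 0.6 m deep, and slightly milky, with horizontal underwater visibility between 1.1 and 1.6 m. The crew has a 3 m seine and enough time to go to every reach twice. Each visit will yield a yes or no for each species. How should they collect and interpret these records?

A yes requires two events. The species must occupy the reach, with probability ψ, and the crew must detect it, with probability p. Assuming correct identifications and unchanged occupancy, k independent visits all come up blank with probability

(1 − ψ) + ψ(1 − p)^k.

The second term represents occupied reaches left off the map. With k fixed at two, the crew can shrink it only by raising p, which makes the choice of method central.

A seine must enclose and hold a fish, whereas a snorkeler need only recognize it. Mobile fish may dodge the net while staying in view, though that explanation is untested. For fishes like these, snorkeling often doubles or triples detections, although sometimes the methods tie. Taking illustrative values, raising p from 0.25 to 0.60 cuts the share of occupied reaches missed from 56% to 16%.

Milky water might reverse the ranking if it hindered only the observer. But seine detection also declines with clarity, leaving snorkeling ahead even near 1 m. Faster current hurts both, and added depth, up to roughly 0.4 m, helps snorkeling alone.

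It follows that this crew should snorkel. One or two observers, in lanes according to width, ascend 100 to 200 m in good daylight at about 2 m per minute. They cover all wadeable habitat, walking and scanning wherever a mask cannot be submerged. On both visits they log clarity, depth, velocity and temperature. To check untested species, they also seine some reaches, always afterward because hauling disturbs the habitat.

They then estimate p within an occupancy model:

logit(p) = method × (species + clarity + depth + depth²) + velocity + temperature,

where × denotes main effects and interactions, each with fitted coefficients. Wherever (1 − p)² or its upper uncertainty limit remains high, another visit or method is needed.

This reasoning may fail for cryptic, bottom-dwelling or cover-bound fish, and it says nothing about larger seines or electrofishing. Visibility below 1 m, very shallow water or a need for specimens calls for capture.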